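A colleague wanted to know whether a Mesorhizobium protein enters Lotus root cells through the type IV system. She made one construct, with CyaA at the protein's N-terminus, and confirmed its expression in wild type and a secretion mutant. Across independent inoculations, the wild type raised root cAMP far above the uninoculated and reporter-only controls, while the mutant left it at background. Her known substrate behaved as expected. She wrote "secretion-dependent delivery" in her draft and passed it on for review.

Marking this result inconclusive because she built only one fusion would discard a sound finding. Reporter placement matters when a candidate gives no signal, since CyaA at either end can block a real substrate despite good expression. Such a negative calls for the opposite fusion. Her construct, however, reproducibly raised cAMP, and the rise required the secretion system, so this placement evidently permits delivery. Even a negative from the reverse construct would not overturn that. Her conclusion should stand as written, with no further cloning.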